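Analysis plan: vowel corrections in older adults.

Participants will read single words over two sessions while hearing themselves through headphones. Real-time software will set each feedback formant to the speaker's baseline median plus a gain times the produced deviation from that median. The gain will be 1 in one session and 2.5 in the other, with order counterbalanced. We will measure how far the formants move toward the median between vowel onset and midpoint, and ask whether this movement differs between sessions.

Sessions will be analyzed by their programmed gains. Settings become misleading when software is asked to shrink natural deviations, because tracking and filtering errors can dominate the little that should remain. Such designs need a gain chosen from re-measured headphone audio. Our only altered session uses 2.5, which makes the intended deviation large relative to those errors, so delivery should be close to the setting. After routine inspection of the recordings and formant tracks, we will compare movement toward the median within participants and report the paired difference with its confidence interval.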